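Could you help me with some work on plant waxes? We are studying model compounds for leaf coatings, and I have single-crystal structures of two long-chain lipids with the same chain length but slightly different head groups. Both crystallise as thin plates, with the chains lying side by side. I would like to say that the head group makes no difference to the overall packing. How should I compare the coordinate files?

Your lipids could form identical bilayers that stack differently, so plan on two checks.

First, compare their common backbone atoms in XPac and make sure that any 3-D construct accounts for every molecule. The program can report one after matching only every other molecule.

Then superimpose 30 molecules in Mercury with molecular differences allowed. Its preset 15 might never leave one bilayer. View the result, adding molecules if it does not reach the next bilayer.

Say that the packing is the same only if neither check leaves any molecule unmatched.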